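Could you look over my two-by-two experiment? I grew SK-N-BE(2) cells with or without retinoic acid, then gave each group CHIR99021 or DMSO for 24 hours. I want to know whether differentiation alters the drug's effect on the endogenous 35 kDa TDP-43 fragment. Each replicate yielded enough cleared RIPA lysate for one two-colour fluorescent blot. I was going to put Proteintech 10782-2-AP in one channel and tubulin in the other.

Your design is fine, but change the primary to Abcam ab57105, at 1:1,000 overnight at 4°C. Use a near-infrared anti-mouse secondary and a rabbit tubulin antibody. Although its immunogen overlaps the fragment, 10782-2-AP may show you only full-length protein. The drug could more than halve the fragment while all four groups looked alike.

Not every lab finds this difference, so test both antibodies on expendable cultures first. Commit your samples once the DMSO fragment band, in both differentiation states, is strong enough to measure after such a fall.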